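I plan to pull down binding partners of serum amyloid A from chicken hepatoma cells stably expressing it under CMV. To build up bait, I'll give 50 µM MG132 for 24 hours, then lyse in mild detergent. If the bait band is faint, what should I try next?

**Best answer:** You are relying on drugged cells to keep making your bait. A treatment that disturbs a cell widely can disable the step that produces a signal. The lysosome inhibitor bafilomycin, for instance, nearly erases a senescence stain in cells that still look senescent, probably by disrupting the staining enzyme. Your vulnerable step is transcript supply, so adding more drug could cost you more bait.

CMV is no safeguard. In this line, your regimen lowers transgene mRNA and can reduce protein severalfold in lysate and medium, for unknown reasons. Compare mRNA with a vehicle control, using DNase and no-reverse-transcriptase controls. Then try 1–10 µM for 2–8 hours, looking for polyubiquitin accumulation with mRNA and viability preserved. If bait doesn't increase, scale up untreated cells.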